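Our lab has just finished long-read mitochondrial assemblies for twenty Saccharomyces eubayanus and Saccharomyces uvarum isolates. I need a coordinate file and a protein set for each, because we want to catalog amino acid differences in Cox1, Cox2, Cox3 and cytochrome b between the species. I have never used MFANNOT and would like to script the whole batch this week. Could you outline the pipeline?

Give your script two separate code settings, one for finding genes and another for translating them.

1. Call genes with MFANNOT using `-g 4`. This choice matters most. Table 3 looks natural for Saccharomyces, but it makes the program accept AUA starts, which are not established in these genes. The AT-rich DNA upstream offers many, and your catalog would fill with N-terminal residues that the cells never make.
2. Pull out the exons at those coordinates and concatenate them in coding order on the correct strand.
3. Translate with table 3, for example with `cds.translate(table=3)` in Biopython, and write that table number into your records. Throw away the proteins from step 1, because both species read CUN as threonine and AUA as methionine, unlike table 4.
4. Flag any core gene lacking an initial AUG, and align the proteins with curated Saccharomyces homologs to compare their beginnings and lengths. Merely counting genes and internal stops would miss an in-frame extension.
5. Inspect for truncations, readthroughs and wrong intron boundaries, especially in COX1 and COB. Switching tables does not repair those errors.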